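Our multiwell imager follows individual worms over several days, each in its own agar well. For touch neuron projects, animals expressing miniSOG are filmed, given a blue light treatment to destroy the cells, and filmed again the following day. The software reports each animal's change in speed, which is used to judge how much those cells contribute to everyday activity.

1. Load matched transgene-free worms into neighboring wells and treat them identically. An animal's own first recording may already be abnormal, because unilluminated miniSOG can impair crawling.

2. Film undisturbed hermaphrodites on food, where touch-related lethargy shows best.

3. Compare pretreatment speeds between genotypes, allowing for plate and day. Not every lab sees a deficit, so look in your line.

4. If carriers start slow, mark an unchanged speed as inconclusive and try a line with weaker expression. The cells' contribution may have been lost before filming began.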